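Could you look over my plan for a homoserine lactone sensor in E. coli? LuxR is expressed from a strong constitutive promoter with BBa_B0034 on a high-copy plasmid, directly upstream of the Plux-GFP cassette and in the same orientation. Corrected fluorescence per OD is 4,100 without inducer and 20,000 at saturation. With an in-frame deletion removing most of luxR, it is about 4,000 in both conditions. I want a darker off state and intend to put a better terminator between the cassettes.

A hasty diagnosis would blame surplus LuxR and send you off to rebuild the wrong part. That problem arises when a heavily expressed activator turns on transcription without ligand, and cutting its translation about a hundredfold can then help greatly. But such leak disappears when the activator is removed. Your deletion leaves the baseline essentially unchanged, so the background does not come from LuxR. Go ahead with your plan.

1. Insert a strong double terminator, such as BBa_B0015, between luxR and Plux. Leave both ribosome-binding sites as they are.
2. Make the same insertion in the deletion construct. A lower baseline there supports readthrough as the source.
3. If the background persists, look for basal or cryptic promoter activity in the reporter cassette, and try a tighter Plux variant.
4. Repeat the dose response alongside the original sensor, subtracting the fluorescence per OD of cells without GFP.

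Keep the version with the best induced-to-uninduced ratio at your working dose, provided its baseline can still be distinguished from autofluorescence.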